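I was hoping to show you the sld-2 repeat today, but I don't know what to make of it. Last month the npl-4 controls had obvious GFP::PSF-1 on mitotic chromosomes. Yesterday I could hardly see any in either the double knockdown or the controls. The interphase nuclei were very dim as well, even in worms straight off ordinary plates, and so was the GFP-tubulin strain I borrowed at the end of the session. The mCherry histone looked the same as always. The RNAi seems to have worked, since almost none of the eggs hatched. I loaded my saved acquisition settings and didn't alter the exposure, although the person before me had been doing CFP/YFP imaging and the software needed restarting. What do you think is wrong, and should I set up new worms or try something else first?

The likeliest problem is the microscope's GFP light path, so check that before setting up new worms. Untreated worms and an unrelated GFP strain were both dim, which RNAi can't explain, while normal mCherry argues against the objective or camera. Saved settings don't necessarily restore every component, especially after a restart.

I'd check these in order:

- A CFP/YFP dichroic or emission filter may still be in place. Check the actual positions, including manual sliders and any camera splitter, and return them to your usual GFP/mCherry set. If a wheel disagrees with the software, restart the hardware and then the software so that it homes again.
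- Your GFP channel may now call the wrong line or power. Confirm that it uses 488 nm rather than 445 or 514 nm, and compare yesterday's metadata with last month's, including gain and binning.
- The 488 nm laser may be weak or poorly coupled. If the configuration is right, ask the facility to measure its power at the objective, since they will need to fix that.

The quickest test takes about fifteen minutes. Mount untreated GFP::PSF-1 worms, image them with your saved settings, then change one thing at a time. Compare raw nuclear intensities above background with last month's, since display autoscaling can mislead you. If they stay dim, take the same slide to another microscope, which could also serve for the repeat.

Once the nuclei look normal, image the npl-4 controls first. If their mitotic signal is back, go straight on to the doubles, provided your remaining worms still make healthy-looking early embryos, and note the longer feeding time. Otherwise, feed fresh L4s. The dead eggs are encouraging, but npl-4 RNAi alone kills embryos, so they don't confirm sld-2 knockdown.

Yesterday's images don't count for or against last month's result. When everything works, photograph the filter positions and start each session with one untreated embryo as a brightness check.

If only the doubles then lack mitotic PSF-1, that won't demonstrate failed helicase assembly, because SLD-2 loss impairs activation, which can give the same result. To separate them, film sld-2 RNAi alone from the end of meiosis II, where PSF-1 lingering on condensed chromosomes points to an activation defect.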